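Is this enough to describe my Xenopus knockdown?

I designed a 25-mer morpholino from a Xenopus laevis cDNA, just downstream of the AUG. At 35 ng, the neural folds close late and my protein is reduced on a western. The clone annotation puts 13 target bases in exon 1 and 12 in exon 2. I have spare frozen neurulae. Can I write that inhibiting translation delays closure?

**Best answer**

Not yet. An intron divides your target in the pre-mRNA, but about 12 consecutive paired bases beside a splice site can be enough to cause intron retention. That could weaken your western band too. The evidence is narrow and gives no frequency, so test your own embryos.

Run RT-PCR from exon 1 to exon 2 on the 35 ng neurulae. Retention adds the intron's length to the normal product. If the intron is long, include a primer inside it. Believe an upper band only if it withstands DNase, requires reverse transcriptase and is stronger than in control-injected siblings, then sequence it for premature stops. Also measure the normal transcript against a reference, since nonsense-mediated decay can hide the retained form.

Confirm the closure defect with a non-overlapping morpholino, and check splicing of close paralogues, including the other homeologue if present. Map the new oligo as well. One wholly inside an internal exon can cause skipping even when it covers the AUG, giving a shorter product between the neighbouring exons.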